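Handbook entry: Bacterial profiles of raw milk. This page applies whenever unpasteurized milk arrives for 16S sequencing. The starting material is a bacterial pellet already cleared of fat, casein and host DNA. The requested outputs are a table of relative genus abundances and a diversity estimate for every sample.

1. Give pellets 30 minutes with lysozyme and mutanolysin, then 30 with proteinase K, before beating. Otherwise Staphylococcus shares, Streptococcus shares and Shannon diversity tend to fall, even under vigorous beating.
2. Try gentle and hard beating on a whole-cell standard containing those genera, Gram-negatives and Corynebacterium. Keep the setting closest to its stated composition, because harsher is not automatically truer.
3. Confirm the enzymes' effect on replicate milk portions with and without them, because laboratories report differing outcomes. Judge by profiles, since amplicon yields can look identical.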